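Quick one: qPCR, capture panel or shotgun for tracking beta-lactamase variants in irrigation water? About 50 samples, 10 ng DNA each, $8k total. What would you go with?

I'd go with a capture panel. Beta-lactamase genes are usually too rare in irrigation water for affordable shotgun sequencing, and ordinary qPCR rarely separates variants.

Your 10 ng is workable with a low-input library kit. Use unique dual indexes, pool about eight libraries per capture and aim for 2 to 5 million 150 bp read pairs each, including a blank and a known positive. At $160 per sample, the budget is plausible with an existing panel, but get a quote and pilot one pool first.

Short reads won't always resolve near-identical alleles in a mixture. If you only need one or two families, such as CTX-M and KPC, near-full-length amplicon sequencing is cheaper and links the mutations. Choose qPCR if concentrations of a few known targets matter most.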